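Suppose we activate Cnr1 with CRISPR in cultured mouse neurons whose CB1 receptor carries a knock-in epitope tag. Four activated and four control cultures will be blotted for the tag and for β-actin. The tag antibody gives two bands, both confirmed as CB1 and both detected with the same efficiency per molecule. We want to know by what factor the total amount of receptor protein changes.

Start from what produces a band. Within the linear range, its background-subtracted signal is S = k × a × L, where k is the detection efficiency, a is the abundance of that form of the protein, and L is the amount of lysate loaded. Dividing by β-actin corrects for L.

Two bands therefore give a normalized sum proportional to k₁a₁ + k₂a₂. If the first supplies a fraction w of the control signal, and the bands change by factors F₁ and F₂, the sum changes by wF₁ + (1 − w)F₂.

This weighting can hide a response. When Cnr1 is activated in mouse cortical cultures and probed with the Immunogenes anti-CB1 antibody, a faint 45 kDa band rises about two- to fivefold while the dominant 33 kDa band shows no clear change. Labs differ on this result, so someone using that antibody to confirm activation should check each band in their own samples.

Here, however, both bands are CB1 and k₁ equals k₂. The sum reduces to k(a₁ + a₂), which is proportional to total receptor, the very quantity we want. If a form making up a quarter of the receptor tripled while the rest held steady, the sum would rise 1.5-fold, and so would the true total. Quoting threefold would overstate it. Ordinary summing is correct, and it goes as follows.

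1. Blot twofold dilutions of control and activated lysates, and choose a load at which both bands and β-actin respond in proportion.
2. Run all eight cultures at that load.
3. Subtract local background, and add the two CB1 signals in each lane.
4. Divide each sum by that lane's β-actin signal.
5. Divide each ratio by the mean control ratio.
6. Report the mean and spread of the activated values as the fold change in total CB1.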